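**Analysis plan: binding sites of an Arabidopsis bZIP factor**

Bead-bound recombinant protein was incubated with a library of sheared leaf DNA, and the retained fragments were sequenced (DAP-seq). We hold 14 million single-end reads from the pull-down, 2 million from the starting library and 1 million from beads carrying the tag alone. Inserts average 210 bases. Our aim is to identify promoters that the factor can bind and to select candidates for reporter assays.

**Peak calling.** Neither control will be adopted untested. In MACS2, a control replaces the pull-down's own surroundings as the source of local background, so a sparse one can lower the threshold and add weak peaks. Evidence for this is limited and comes from ChIP-seq, so we will check it directly.

We will run MACS2 with the starting library, with the tag-only library and without a control. Every run will use `--nomodel --extsize 210 -q 0.05`, the same genome size and the same excluded regions. Repeating at `-q 0.01` will expose borderline calls.

**Assessment.** A severalfold rise in calls with a control will count as a warning. Shared and run-specific peaks will be scored separately for summit height over flanking pull-down coverage and for motif frequency against matched random regions.

**Decision.** A control that chiefly removes artifacts or contributes convincing sites will be retained. If its additions are chiefly flat and motif-poor, we will use the no-control calls, minus sites with obvious control pileups. All counts will be reported, and known targets checked before promoters are selected.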